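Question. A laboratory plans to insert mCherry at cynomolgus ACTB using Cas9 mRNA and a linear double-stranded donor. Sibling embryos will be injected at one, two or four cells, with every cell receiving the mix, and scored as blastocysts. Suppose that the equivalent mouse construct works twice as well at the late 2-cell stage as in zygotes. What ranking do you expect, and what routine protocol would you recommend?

Model answer. The only timing information offered comes from a different species. Equal cell counts do not imply equal capacity for DNA repair, so a stage preference can weaken or reverse between animals. Nor does treating more cells ensure success. With n independent cells, the positive fraction is 1 − (1 − p)^n, and a fall in the per-cell rate p can outweigh a rise in n.

Extrapolation would favour two cells, or four to allow for later monkey genome activation, and would probably overestimate both. The order to expect is zygotes first, 2-cell embryos well behind and 4-cell embryos last. This is an unexplained observation about cynomolgus embryos, with too little evidence behind it to fix the margins.

The routine protocol should therefore deliver 1–3 pl to zygotes showing two pronuclei, with Cas9 mRNA, sgRNA and donor at 100, 50 and 100 ng/µl respectively. Further improvement should be sought by briefly lowering POLQ, which supports a rival repair pathway. For this, include CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl apiece.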